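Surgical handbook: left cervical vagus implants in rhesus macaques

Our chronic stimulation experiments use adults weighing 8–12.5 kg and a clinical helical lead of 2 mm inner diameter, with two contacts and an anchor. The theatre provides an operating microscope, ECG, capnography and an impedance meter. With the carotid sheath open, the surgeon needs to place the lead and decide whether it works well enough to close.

1. Bluntly free about 3 cm of vagus with vessel loops, giving room for inspection.
2. Trace the sympathetic trunk throughout, under magnification. It usually adjoins the vagus and may merge partway. Suspect fusion if it seems absent.
3. Dissect the trunk away. If it is fused, delicately open the shared epineurium and separate the nerves, sparing fascicles. Preserving that covering would enclose both, which can reverse the cardiac response.
4. Seat the contacts, then the anchor, keeping the trunk outside every coil. Expect around 2.4 ± 1 kΩ at 1 kHz, although impedance cannot identify enclosed nerves.
5. Under propofol, with spontaneous breathing, deliver biphasic pulses at 30 Hz and 100 µs per phase, increasing from 0.2 mA. Use 30-second trains, because slowing takes about 15 seconds, and rest at least 30 seconds before and after.
6. Calculate 100 × (rate − baseline) / baseline. Seek reproducible respiratory slowing exceeding 20%, typically at 0.8–1.2 mA. Heart rate barely falls, so never chase bradycardia.
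7. If heart rate rises, inspect for sympathetic tissue, reseat and retest. Evidence for this sign is thin, and its absence does not prove purely vagal stimulation.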